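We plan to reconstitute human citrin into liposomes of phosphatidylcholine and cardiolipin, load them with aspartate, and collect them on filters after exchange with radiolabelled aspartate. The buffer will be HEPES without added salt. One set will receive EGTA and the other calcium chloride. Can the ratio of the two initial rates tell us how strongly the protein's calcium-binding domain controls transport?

Write measured uptake as v = A × C × S, where A is intrinsic activity, C is support from cations, and S is the sensor's effect. Your ratio is therefore (C with calcium / C without) × (S with calcium / S without). Here, chelation alone can drive C to zero, for reasons still unsettled, so even sensorless citrin looks activated. Magnesium also meets this cation requirement. With enough in both conditions, C cancels. Start with about 1.5 mM free magnesium in each, and credit the sensor only if stimulation survives additional magnesium and is absent from an active construct lacking that domain.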